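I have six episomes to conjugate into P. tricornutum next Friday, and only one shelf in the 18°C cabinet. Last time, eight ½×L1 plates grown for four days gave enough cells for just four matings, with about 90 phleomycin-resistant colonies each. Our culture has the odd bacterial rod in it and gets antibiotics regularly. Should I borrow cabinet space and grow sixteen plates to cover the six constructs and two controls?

Scaling straight to sixteen plates assumes that your yield per plate and per cell are fixed. Adding 5% LB to the growth agar roughly doubles each, so eight plates should about cover your eight matings, with more colonies from each construct. Occasional rods do not rule this out.

Make a litre from 10 g agar autoclaved in 450 mL water, adding 500 mL sterile L1 and 50 mL LB at 50°C. Plate the diatoms on Monday and leave them under lights. The effect has had little testing across strains, so fit in two plain plates if you can, for a mating at matched density.

On Friday, look for bacterial overgrowth and bring the diatoms to 5 × 10⁸ cells/mL. Concentrate 50 mL of each donor (OD600 0.8–1.0) into 600 µL SOC. Mate 200 µL of each partner on the same LB-containing agar for 90 minutes at 30°C in darkness. After two days back in the cabinet, select on ½×L1 with 20 µg/mL phleomycin for 7–10 days.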